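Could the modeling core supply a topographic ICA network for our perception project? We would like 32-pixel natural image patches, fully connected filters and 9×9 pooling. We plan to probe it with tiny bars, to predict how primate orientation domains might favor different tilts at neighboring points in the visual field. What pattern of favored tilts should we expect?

We can, but your prediction relies on a network's internal layout doubling as a chart of the stimulus. If a layout revisits the same stimulus location in several places, groups that look separate within it are superimposed from the stimulus's point of view.

That happens in topographic ICA, which keeps retinotopic order only locally. One of your bar positions may be covered by a vertical cluster and by a horizontal cluster far across the grid. Reading from the grid, you would predict broad zones of shared preference that the model doesn't possess.

Expect a fine jumble of preferred orientations across the image, despite the pinwheels on the grid. To confirm this for your settings, we will place every well-fitted unit at its Gabor center and send you that unsmoothed map. We will also split orientations into four, five and six ranges, and score each range's departure from even spacing against 10,000 random sets of matching size. Middling or low scores would mean that there are no detectable zones to probe, and you should then draw your predictions from a model that is smoothly retinotopic throughout.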